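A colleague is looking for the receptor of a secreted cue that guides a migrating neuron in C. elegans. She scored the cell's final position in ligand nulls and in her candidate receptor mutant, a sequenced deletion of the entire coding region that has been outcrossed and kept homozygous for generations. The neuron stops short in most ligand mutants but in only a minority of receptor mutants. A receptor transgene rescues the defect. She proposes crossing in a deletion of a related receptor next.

Her plan is sound. A mild phenotype can mislead when a supposed null still makes protein, as can happen when a promoter lesion spares the coding sequence. In that case, she would need to score a verified protein null before pursuing another gene. Her deletion, however, removes the entire coding region, and homozygous mothers have no product to contribute. Residual receptor cannot explain the gap. She should build the double mutant and score it beside both singles, the ligand null and wild type, comparing how often and how far the neuron falls short.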